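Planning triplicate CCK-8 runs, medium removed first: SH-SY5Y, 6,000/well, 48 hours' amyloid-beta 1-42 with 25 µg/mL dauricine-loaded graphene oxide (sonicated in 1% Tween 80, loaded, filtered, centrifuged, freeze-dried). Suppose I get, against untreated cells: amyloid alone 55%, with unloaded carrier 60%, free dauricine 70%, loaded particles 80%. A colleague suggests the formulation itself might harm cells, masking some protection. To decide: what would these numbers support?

Amyloid alone removes 45 percentage points of signal. Unloaded carrier recovers 5, free dauricine 15 and loaded particles 25, or roughly a ninth, a third and just over half of the loss.

Could the formulation be harming cells enough to change that reading? If the carrier or residual Tween were appreciably toxic at this dose, amyloid plus unloaded carrier should fall below amyloid alone. It sits at 60% against 55%, so there is no sign of net harm. A small toxic effect could be offset by the carrier binding amyloid, but any such cost is already included in the 80%. It would make the underlying protection larger and could not create the rescue or explain why loaded particles come out best. Removing the medium before adding CCK-8 also takes away suspended graphene oxide that might otherwise add absorbance.

The strength of each comparison depends on scatter among the three independent runs. A 5-point carrier effect could easily be noise, while a 25-point rescue should stand clear of ordinary variation. The 10-point advantage over free drug needs to hold across runs, at a matched dauricine dose, and the numbers don't establish synergy, since the separate gains already sum to 20.

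Formulation toxicity doesn't alter the conclusion. These numbers would support partial protection by dauricine-loaded graphene oxide, raising metabolic viability from 55% to 80%, apparently better than free dauricine and with little contribution from the carrier alone.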